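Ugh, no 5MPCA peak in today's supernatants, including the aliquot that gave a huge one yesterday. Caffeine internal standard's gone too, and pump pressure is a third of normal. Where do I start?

Start with the pump and look for a leak. Low pressure plus a missing internal standard points to the HPLC, so keep your samples cold and stop injecting them.

1. Check that the purge valve is closed, then run a dry tissue around the fittings from pump to column, especially the injector and column inlet. Remake any wet connection.
2. Measure flow at the detector outlet for five minutes. If it's low and there's no leak, suspect air in the pump, particularly if pressure fluctuates. Check solvent levels and inlet filters, then purge each channel at 3 to 5 mL/min for five minutes.
3. If flow stays low, suspect a stuck check valve. Flush with warm water, then isopropanol, with the column off. Replace the valve if that fails, and look at the piston seals next.
4. If flow is correct, confirm the method, column and solvent bottles. Too much organic lowers pressure and sends both compounds out with the solvent front.

Once pressure is normal, flush off anything retained from today's injections, equilibrate for 10 to 20 column volumes and inject caffeine alone. When its retention time and area match yesterday's, rerun the samples. 5MPCA is unstable, so if caffeine returns but your peak is small, try fresh supernatant before concluding anything about production.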